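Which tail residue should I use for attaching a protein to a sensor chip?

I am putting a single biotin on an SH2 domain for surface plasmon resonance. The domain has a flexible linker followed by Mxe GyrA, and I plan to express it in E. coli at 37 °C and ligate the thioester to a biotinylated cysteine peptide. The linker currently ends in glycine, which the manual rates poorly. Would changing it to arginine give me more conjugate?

**Best answer:** That swap could improve cleavage on the column yet leave you less conjugate. In warm cultures, arginine junctions can lose around half their material to hydrolysis before harvest, and that material cannot ligate. Glycine generally stays about nine-tenths intact.

Keep it, and cleave for 12 hours or longer at room temperature with 200 mM MESNA in well-buffered HEPES, pH 7.4. Reports are mixed, so try a six-hour expression at 25 °C. Compare mass-corrected fusion and free intein bands on a thiol-free gel, then check the beads after cleavage for unreleased protein.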